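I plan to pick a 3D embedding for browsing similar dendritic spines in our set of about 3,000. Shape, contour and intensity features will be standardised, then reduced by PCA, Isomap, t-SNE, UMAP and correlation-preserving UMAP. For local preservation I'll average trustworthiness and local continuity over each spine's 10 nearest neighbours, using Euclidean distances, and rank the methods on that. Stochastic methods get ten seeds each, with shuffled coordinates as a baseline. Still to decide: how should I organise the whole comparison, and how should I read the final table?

Every method should receive the same standardised matrix, with reference neighbours computed once in that full feature space. Trustworthiness penalises false neighbours introduced by the embedding, while continuity penalises true neighbours that it loses. Both matter when browsing.

Is ten neighbours too arbitrary? Scoring hundreds could change the order, because PCA and Isomap emphasise broader structure, whereas t-SNE and UMAP favour close neighbours. But browsing means inspecting a handful of similar spines, so ten is the scale I care about. Moving to five or fifteen would probably only swap methods that were nearly tied, and either would then serve. I'll keep ten.

I'll fix and record each method's settings beforehand, embed all spines in three dimensions, and score every run identically. PCA and Isomap need one run each, while the stochastic methods get their ten seeds. Shuffling coordinates among spines supplies the chance level for each metric.

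The table will list trustworthiness, continuity and their average, with standard deviations across seeds and the shuffled baseline alongside. I'll read it as a ranking of how faithfully each method preserves close neighbours in these features. I'll choose the highest mean, treat gaps comparable to seed variation as ties, settle those on stability and speed, and save a representative run of the winner for browsing.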